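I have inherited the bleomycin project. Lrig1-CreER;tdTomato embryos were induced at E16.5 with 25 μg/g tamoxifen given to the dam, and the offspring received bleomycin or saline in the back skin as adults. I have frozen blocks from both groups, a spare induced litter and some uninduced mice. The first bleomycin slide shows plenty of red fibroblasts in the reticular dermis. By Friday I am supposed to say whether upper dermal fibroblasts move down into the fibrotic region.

Before I call that migration, I need to know where the label would be without bleomycin. The two-lineage model suggests an empty reticular layer, but efficient Lrig1-CreER induction labels fibroblasts there anyway. Assuming a baseline of zero could make me credit a whole layer to the drug.

I will start by measuring efficiency in the spare litter, since dose alone does not settle it. Sparse induction should mark mainly arrector pili and dermal papilla. If induction was efficient, I also expect positive papillary dermis, abundant sheath cells and some reticular fibroblasts. The adipocyte layer should be largely negative, apart from occasional Sca1+ cells.

Next, for each mouse and compartment, I will divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells. Sheath cells get their own tally so that they cannot inflate the count between follicles, and mature adipocytes stay separate from neighbouring stroma. No mouse gets dropped for reticular label. The uninduced skin will tell me about leakiness.

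To identify the deep cells I will stain for Sca1. Dlk1 protein is gone by adulthood, and CD26 would mislead me because it marks most reticular fibroblasts at this age. I also need matched hair cycle stages, as current Lrig1 expression rises from scarce in telogen to nearly half of fibroblasts in anagen.

The deciding comparison is the reticular fraction in bleomycin mice against that in identically induced saline mice. An excess would support a treatment effect, although local expansion could produce one as well as migration. If we want to claim separate lineage contributions, I will request an E16.5 Dlk1-CreER trace, which should stay in the lower dermis of unperturbed adult telogen skin.

The evidence for the baseline pattern is limited, and whether it reflects weak Lrig1 expression or later mixing is unresolved. Friday's answer must rest on our own saline counts.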